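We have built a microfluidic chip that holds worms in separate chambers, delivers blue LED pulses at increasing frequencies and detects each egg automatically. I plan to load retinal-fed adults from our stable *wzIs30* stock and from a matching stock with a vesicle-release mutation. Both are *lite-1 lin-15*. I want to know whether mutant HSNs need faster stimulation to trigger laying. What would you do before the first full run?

I would change the animals you load. Stable *wzIs30* stocks are homozygous, and some homozygotes develop abnormal HSNs. Your chip could record those animals as needing faster pulses or never responding. The matched stock cancels this only if both backgrounds are equally vulnerable, which you cannot assume.

Mate transgene-homozygous mutant males to otherwise identical mutant hermaphrodites without the transgene, and do the same for the controls. Keep *lite-1* and *lin-15* in all parents. Pick YFP-positive late L4 daughters, which must be heterozygous cross progeny, and give them retinal for 24 hours. Include siblings without retinal. Make fresh crosses for every run, because selfing restores homozygotes.

One copy still gives a ready light response, but set your pulse range using these animals. Report nonresponders alongside the frequency curves, and do not screen out bloated worms.

The damage has only been described qualitatively, so examine HSN cell bodies, processes and vulval synapses in both genotypes yourself. A shifted curve supports altered signaling if that anatomy is normal. Persistent abnormalities leave development as a possible explanation.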